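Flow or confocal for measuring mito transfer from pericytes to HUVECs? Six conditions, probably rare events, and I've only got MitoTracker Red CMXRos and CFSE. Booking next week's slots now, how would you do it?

Use flow for the six conditions, since rare events need large numbers, plus a short confocal session to confirm transfer. I'd book three hours of flow, ideally with a 561 nm laser, and two of confocal.

Two days before your slots, label attached pericytes with 50 to 100 nM CMXRos for 30 minutes. Wash five times, rest them in dye-free medium for about 24 hours and wash twice at harvest. Freshly stained cells keep releasing dye, which could swamp rare events. Label HUVECs with 1 to 2 µM CFSE. Co-culture 1:1 overnight, with parallel glass-bottom dishes. Aim for 50,000 to 100,000 CFSE-positive singlets per sample, gating strictly because doublets mimic transfer.

Dye leakage is your main risk, so include these controls:

- Run unstained and single-stained cells for compensation.
- Mix the labeled populations just before acquisition to measure doublets and handling artifacts.
- Give HUVECs filtered medium conditioned overnight by the rested pericytes to estimate leakage, ideally for each condition. A day's rest is only a starting point for CMXRos by flow, so check that this reads near background.

Report percent positive and median red intensity, and check donor brightness across conditions because CMXRos depends on membrane potential. On the confocal, take z-stacks of your control and likeliest positive condition, looking for discrete red structures inside green cells. Faint staining of the whole network suggests leakage.

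If positives barely exceed the controls, favor imaging fewer conditions. Either way, confirm the key result later with a genetically encoded mitochondrial label, since dye can also pass between touching cells.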